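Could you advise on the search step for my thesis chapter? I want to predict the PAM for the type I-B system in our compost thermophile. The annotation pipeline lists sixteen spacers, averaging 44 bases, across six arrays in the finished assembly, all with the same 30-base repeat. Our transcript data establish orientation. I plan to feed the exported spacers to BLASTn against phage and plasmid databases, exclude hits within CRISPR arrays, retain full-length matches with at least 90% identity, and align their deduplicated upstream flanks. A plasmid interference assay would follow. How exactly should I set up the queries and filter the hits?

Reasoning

Is anything wrong with the general method? I don't think so. Transcripts settle orientation. Excluding arrays removes repeat flanks, and deduplication limits database bias. Sixteen spacers may give few hits, but the interference assay can test a tentative motif.

Do the queries look right? Here I hesitate. Type I-B spacers usually run to the middle or high thirties, so 44 is long. These arrays also average fewer than three spacers each. That gives the software few repeats from which to place boundaries.

What happens to an array as it ages? It loses units, and its older repeats collect mutations. A program may then assign variable repeat ends to the spacers, or miss a repeat entirely. Two fused entries of 102 bases among fourteen of 36 would give your average. So would eight stray repeat bases on every spacer.

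Would that matter? Yes. A perfect match over 36 of 44 bases fails your full-length filter. Extra bases at the 5′ end would also cover the PAM position, so you would extract the wrong flank. The spacers could truly be long, but I think misplaced boundaries are likely enough to check first.

I would therefore rebuild the queries from the assembly. Align all sixteen in transcript orientation with their neighbouring repeats. Look for shared end bases and internal repeat remnants. Trim or split only where the sequence supports it.

Then run blastn-short with word size 7, reward 1, penalty -1, gap opening 10, gap extension 2, dust off and an E-value cutoff of 1. Extend partial alignments across the whole corrected spacer. Keep ungapped matches with at least 90% identity outside arrays. Extract ten upstream bases on the strand matching the crRNA sequence, deduplicate, and align without gaps. Take that motif into your assay.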